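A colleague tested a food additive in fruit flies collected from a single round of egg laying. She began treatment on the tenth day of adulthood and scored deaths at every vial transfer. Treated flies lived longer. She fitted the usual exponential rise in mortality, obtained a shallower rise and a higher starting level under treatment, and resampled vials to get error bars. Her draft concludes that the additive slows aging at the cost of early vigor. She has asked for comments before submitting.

The draft supports longer survival, but its central claim needs an independently reared cohort. Under the Gompertz model, h(t) = a·exp(bt), the treatment effect is log HR(t) = Δlog(a) + Δb·t. Extra early deaths in treated vials can push a up and b down, producing both the apparent cost and the apparent slowing. Another generation might gain just as much life with a very different division between the parameters. Resampling vials cannot reveal this, since they all belong to one cohort.

I recommend these revisions.

1. Lead with the survival curves and Cox hazard ratio.
2. Set time zero to adult day ten in both arms, including only flies alive then. With R's flexsurv package, run `flexsurvreg(Surv(t, event) ~ drug, anc = list(shape = ~drug), data = d, dist = "gompertz")`, where `drug` marks the additive.
3. Present baseline hazard (the rate, a) beside doubling time (ln(2)/b, where b is the shape). Give intervals, and describe both as properties of this cohort.
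4. Draw the fitted curves over the Kaplan–Meier curves. Refit with delayed entry to reduce the influence of early deaths, and again with the longest lives censored. Opposite movements in a and b should suggest compensation before a biological trade-off.
5. Whatever those checks or the P values show, change the conclusion to "The additive extended survival; how this divides between baseline and slope requires replication."
6. Repeat the experiment independently and fit it separately. Calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), using each slope effect's standard error, and do the same for baseline effects. Classify the additive only if the effect returns with similar direction and size. Calling either parameter unchanged takes a narrow interval around zero.

The last two steps matter most. The fitting checks are unvalidated precautions, and the evidence for instability comes from limited mouse work that cannot separate husbandry effects from fitting artifacts. Her repeat will test whether the split holds in these flies.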